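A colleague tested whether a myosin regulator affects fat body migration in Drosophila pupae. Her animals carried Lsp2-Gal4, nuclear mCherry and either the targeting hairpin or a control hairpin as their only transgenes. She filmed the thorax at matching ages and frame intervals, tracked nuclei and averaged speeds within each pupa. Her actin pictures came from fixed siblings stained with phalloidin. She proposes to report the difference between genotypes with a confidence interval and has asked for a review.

Her analysis can go ahead. Actin labelling becomes a concern when the moving cells express a reporter. In this system, Utrophin-GFP and GMA-GFP alter speed, the latter without obvious actin defects, making LifeAct-GFP the preferred live label. Her tracked cells express no actin reporter, however, and phalloidin applied to fixed siblings cannot affect their movement. No additional reporter control is needed. She should compare the genotypes using pupae as replicates and report the speed difference and its interval as planned.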